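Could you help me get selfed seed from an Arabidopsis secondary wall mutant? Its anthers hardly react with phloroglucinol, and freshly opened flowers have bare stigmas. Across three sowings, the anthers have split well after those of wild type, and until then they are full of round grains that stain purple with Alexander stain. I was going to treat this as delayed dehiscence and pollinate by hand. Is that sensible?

Yes, go ahead. Faint phloroglucinol staining misleads when nobody has looked at opening or contents, since a pale anther may open punctually and hold only aborted grains. You have watched yours open late with cytoplasm-filled pollen inside, so your diagnosis stands.

Take anthers from newly opened flowers, tease them apart with fine needles under a dissecting microscope, and brush the pollen onto receptive stigmas of the same plant. Mark those flowers, repeat over several mornings, and collect the siliques as they yellow, before they shatter.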